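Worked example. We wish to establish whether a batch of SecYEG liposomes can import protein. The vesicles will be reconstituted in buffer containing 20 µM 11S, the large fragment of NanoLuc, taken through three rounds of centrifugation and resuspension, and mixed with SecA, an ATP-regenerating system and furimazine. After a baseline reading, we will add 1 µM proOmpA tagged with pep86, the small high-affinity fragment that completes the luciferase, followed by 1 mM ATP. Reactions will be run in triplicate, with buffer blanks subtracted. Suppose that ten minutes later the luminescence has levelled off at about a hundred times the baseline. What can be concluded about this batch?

Luminescence shows that pep86 has met 11S, and it demonstrates import only if that meeting must occur inside a sealed vesicle. The baseline is read before any pep86 is present, when 11S alone is almost dark. A hundredfold rise over that level could therefore come from a small amount of complemented enzyme anywhere in the sample.

The main risk is accessible 11S. Three washes should remove most of the free protein, but some can adhere to membranes, and pelleting and resuspension can rupture vesicles and release more. With 1 µM tagged precursor and roughly nanomolar affinity, essentially all exposed 11S will be complemented within seconds to minutes. The signal would then level off, just as import might. Because complementation raises activity by several orders of magnitude, exposure of around a percent of the total 11S could plausibly give the whole rise. That much leakage is quite credible, and there is no inactive decoy peptide to block it. Buffer blanks cannot correct for it, since the background requires both vesicles and tagged precursor.

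Adding ATP shortly after the precursor also leaves the cause of the rise unresolved. A distinct ATP-triggered increase after the precursor signal had settled would be informative, but the ten-minute value does not show one.

The result establishes that the batch contains functional 11S, but it does not establish import, since vesicles with inactive SecYEG could give the same reading. The assay should be repeated with a large excess of inactive pep86 decoy, roughly 40 µM, allowing the signal to settle after precursor addition before adding ATP. Parallel reactions should omit ATP or SecA, and ideally use liposomes without SecYEG or a precursor with a defective signal sequence. A decoy-resistant rise that requires ATP, SecA and SecYEG would show that the batch can import protein.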